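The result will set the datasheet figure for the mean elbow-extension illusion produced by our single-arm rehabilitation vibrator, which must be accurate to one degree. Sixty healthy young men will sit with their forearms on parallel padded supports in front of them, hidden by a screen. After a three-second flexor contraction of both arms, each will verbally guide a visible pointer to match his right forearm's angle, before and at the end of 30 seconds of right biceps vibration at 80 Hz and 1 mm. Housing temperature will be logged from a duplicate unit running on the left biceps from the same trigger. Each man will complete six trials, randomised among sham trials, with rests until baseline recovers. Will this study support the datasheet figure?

Vibration at 80 Hz drives the biceps spindles, and the brain reads their extra firing as a longer muscle and a straighter elbow. Spindle sensitivity depends on recent contraction and movement, which could shift the starting point between trials, but your flexor contraction standardises that history. Adaptation and aftereffects could also build up, although reading at a fixed 30 seconds and resting until baseline recovers should contain them.

Sampling error looks manageable too. If the standard deviation between men were three degrees, for illustration, sixty men would give a standard error of about 0.4 degrees and a 95% interval of roughly 0.8 degrees either way. That would meet your tolerance, though it leaves little room for systematic bias.

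The temperature measurement could introduce just such a bias. The duplicate unit runs on the left biceps from the same trigger, so whenever the right arm signals extension, the left does too. The brain uses signals from both arms to judge where each is, particularly when they are close together in front of the body. With one arm vibrated, a difference develops between them. With both vibrated, that difference largely disappears. Guiding a pointer verbally avoids using the left arm as an explicit reference, but its sensory input still reaches the brain. Sham trials cannot subtract this influence, because it arrives only with the real vibration. You would therefore be measuring a two-arm illusion for a product used on one arm.

As designed, the study will not support the datasheet figure. I am confident that the conditions differ in a relevant way, and think an error exceeding one degree is a serious risk, probably an underestimate, though I cannot give its size. Take the duplicate off the participant and leave the left arm resting and unvibrated, logging temperature from the right unit or in a separate session. With that change, the rest of your protocol can stand.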